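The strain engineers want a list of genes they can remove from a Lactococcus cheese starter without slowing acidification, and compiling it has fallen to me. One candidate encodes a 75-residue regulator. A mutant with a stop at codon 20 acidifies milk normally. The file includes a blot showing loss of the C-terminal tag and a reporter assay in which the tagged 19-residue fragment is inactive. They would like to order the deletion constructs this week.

Deleting this gene would remove a peptide that the stop mutant may still be using. Nineteen residues might do the whole job yet fail once tagged, so the inactive fusion cannot clear the deletion. Precedent is thin, so I'll test it. I'll make a clean deletion, sparing overlapping genes, and assay the reporter alongside wild type, the untagged stop allele and an empty control. If normalized signals put (deletion − mutant)/(deletion − wild type) near or above one, the mutant has retained activity. The gene joins my list only if the deletion itself acidifies milk normally.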